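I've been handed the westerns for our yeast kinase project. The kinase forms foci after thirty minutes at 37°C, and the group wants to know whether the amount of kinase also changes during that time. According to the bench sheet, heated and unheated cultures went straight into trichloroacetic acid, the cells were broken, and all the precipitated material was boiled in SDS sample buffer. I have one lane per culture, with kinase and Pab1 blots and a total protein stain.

Mild heat makes me pause, because such foci can shed a protein during native fractionation even while Pab1 pellets. If I were measuring pellet enrichment, I would want a parallel sample crosslinked before lysis. These lanes contain denatured whole-cell extract, though, so the kinase lands in the same lane whether or not its foci hold together. Fixation would add nothing. I'll check that the bands are unsaturated, divide each kinase signal by its lane's total protein, and compare heated with unheated cultures as usual.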